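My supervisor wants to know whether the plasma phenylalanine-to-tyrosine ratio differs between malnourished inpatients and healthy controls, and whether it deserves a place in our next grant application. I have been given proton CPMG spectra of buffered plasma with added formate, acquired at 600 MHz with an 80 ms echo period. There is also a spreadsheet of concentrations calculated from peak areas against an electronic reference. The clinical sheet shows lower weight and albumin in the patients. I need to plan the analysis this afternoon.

A metabolite exchanging quickly on and off protein loses CPMG signal and gains linewidth together. That matters here because phenylalanine can read as much as a third low, and tyrosine need not lose the same fraction. Taking a ratio will not reliably cancel the losses. With less albumin, the patients may show more of their phenylalanine, so testing the spreadsheet as it stands could make a binding difference look metabolic.

I will estimate totals before comparing anyone. The electronic reference is unaffected by protein, so the existing values can serve as visible concentrations once I confirm that they include dilution.

I need a well-shimmed, protein-free solution of both amino acids and formate, measured with the original buffer, temperature and apodization. There and in each plasma spectrum, I will deconvolve the aromatic multiplets and take the full half-height width of one resolved line per amino acid, plus formate. I must inspect those fits and investigate any clearly negative broadening.

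Formate does not bind, so its increase over the standard gives my shim allowance. Each amino acid's broadening is its plasma width minus its standard width minus that allowance, all in Hz. My multiplier is 0.9984 + 0.567 × broadening.

Suppose phenylalanine broadens by 0.70 Hz and tyrosine by 0.20 Hz. The multipliers would be 1.40 and 1.11, lifting that person's ratio by about a quarter. Everyone needs their own factors, since pooled ones would preserve the group bias. A further T₂ adjustment would double-count the loss, while any T₁ saturation remains.

The coefficients rest on one spectrometer, so I will check them against methanol extracts of comparable low-albumin and normal plasma, hoping for agreement near 10%. Unmeasurable lines or slow exchange would rule out correction.

Only then will I compare ratios, label them as based on linewidth-corrected estimates, and advise on the grant, treating small differences cautiously.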